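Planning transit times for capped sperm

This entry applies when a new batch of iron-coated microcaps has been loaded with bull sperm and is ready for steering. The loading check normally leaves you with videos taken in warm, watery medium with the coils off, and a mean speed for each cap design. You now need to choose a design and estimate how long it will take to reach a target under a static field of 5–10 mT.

1. Multiply the coils-off speed by 1.6 for planning. The unadjusted value can be about 40% too low because the field increases distance per beat, probably by restraining the head's side-to-side rotation and so altering the flagellar waveform.
2. Film each design with and without the working field, for three seconds at about 500 frames per second. The factor rests on thin evidence, so your own measurement should replace it.
3. Smooth positions over 0.1 seconds to obtain path speed, v, because wobble inflates raw track length.
4. Obtain beat frequency, f, from flagellar curvature, and compare f and v/f separately. Cavities that lock the head mainly raise f, whereas the field raises v/f.
5. Toggle the field on one swimmer, because a reversible change rules out differences between cells. Check empty caps for drift to exclude magnetic pulling.
6. Calculate transit time from guided progress toward the target, since paths can be helical.
7. Try 5 mT first, because doubling it adds little speed. Recalibrate whenever the species, fluid, channel, cap or field changes.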